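A test condition shared by unlike subjects favours whichever it happens to suit. Fat cells adapted to 31°C, for instance, reach a higher maximal respiration than controls when both are measured at 31°C. At the customary 37°C that advantage can disappear, for unknown reasons. A real capacity goes unseen because convention chose the setting.

**Exercise**

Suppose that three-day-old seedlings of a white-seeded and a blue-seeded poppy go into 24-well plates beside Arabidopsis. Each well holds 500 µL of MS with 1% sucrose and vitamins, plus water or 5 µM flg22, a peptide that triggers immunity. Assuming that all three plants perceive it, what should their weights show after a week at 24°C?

**Solution**

The sugared medium, like 37°C, is a convention that suits the familiar subject. The poppies correspond to the cool-adapted cells, and inhibition to their hidden capacity.

The analogy only raises the suspicion, and the direction comes from limited experience with poppy. Arabidopsis should be clearly stunted, but the poppies inconsistently or not at all, perhaps because sugar pays for defence. Either could be mislabelled insensitive.

Thus 1% sucrose can conceal poppy's response, and Arabidopsis vouches only for the peptide. Treat in sucrose-free MS, where about 25% inhibition is expected. Before comparing cultivars, run mock and flg22 at both 0% and 1% sucrose, with at least eight seedlings each. Repeat, and report any cultivar difference that disappears without sugar as medium-dependent.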